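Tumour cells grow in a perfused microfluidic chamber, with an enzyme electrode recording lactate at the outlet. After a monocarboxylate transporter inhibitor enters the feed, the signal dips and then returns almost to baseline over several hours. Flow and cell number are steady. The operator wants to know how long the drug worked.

Concluding that the drug wore off could be wrong. The electrode reports efflux:

J = P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out).

With external lactate negligible, halving permeability P halves J until lactate accumulates. Doubling internal lactate restores J, provided glycolysis continues. Slight cytoplasmic acidification, however, slows production, mimicking export limitation.

Therefore, track intracellular pH and plot sustained J against measured P. Load lactate, remove it with drug present, and calculate P = initial rate of intracellular pH rise × buffering capacity / ([H⁺]in[lactate]in). Compensation varies between cell lines, so check yours.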